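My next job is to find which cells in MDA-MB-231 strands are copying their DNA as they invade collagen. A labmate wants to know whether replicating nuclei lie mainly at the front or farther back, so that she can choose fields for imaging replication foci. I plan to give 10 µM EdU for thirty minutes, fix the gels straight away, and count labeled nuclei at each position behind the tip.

I'd have to be careful if she wanted division sites. These cells move forward in G2, so mitoses can lie ahead of the EdU signal. That result varies by lab, and a division map would call for checking against a mitotic marker.

She wants replicating nuclei, though, and a short pulse with immediate fixation shows where those are. Where they divide later has no bearing on her choice of fields. I'll run EdU as planned, plot the labeled fraction by position, and give her the result as a map of DNA synthesis.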